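A killer yeast plate assay is supposed to tell you whether a lawn responds to a toxin. I've been reading that clearing, death staining and colony counts can all be negative while the lawn slowly forms a halo of elongated cells. All three ask about growth or death, so a shape change escapes them.

Plasmid searches have a similar hole. A plasmid can be missing from both the assembled sequences and the final graph while sitting in the reads, possibly discarded during cleanup. Both outputs inherit the same processing. In neither field are there as many independent checks as there seem to be.

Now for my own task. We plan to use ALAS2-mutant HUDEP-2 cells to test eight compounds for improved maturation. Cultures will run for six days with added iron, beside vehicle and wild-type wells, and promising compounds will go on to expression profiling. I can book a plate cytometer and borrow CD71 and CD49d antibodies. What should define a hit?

If I required both markers to fall, I'd be counting dependent checks again, with heme and iron metabolism as the shared influence, where the assembler had its processing. And as with the yeast, I'd never have looked at the cells. The mechanisms differ, so the direction is something I just have to know: these mutants can already have lower CD71 and CD49d despite being less mature, possibly from iron loading. A helpful compound might raise both, and I'd discard it.

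A hit will therefore mean more late erythroblasts on coded May-Grünwald-Giemsa cytospins, judged by small size and condensed nuclei, whatever the two markers agree on. I'll check the scoring with 1 mM 5-aminolevulinic acid, which bypasses ALAS2 and should bring more heme, more mature forms and fewer ring sideroblasts. For profiling, my stage control will be unsorted wild type from about day 4.5, verified to be no more mature than the mutant sample it's compared with.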